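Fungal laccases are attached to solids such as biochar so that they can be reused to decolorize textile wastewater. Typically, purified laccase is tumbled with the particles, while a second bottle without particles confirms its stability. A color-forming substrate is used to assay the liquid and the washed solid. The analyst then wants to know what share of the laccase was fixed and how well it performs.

Both answers require measuring protein. Tumbling with particles can inactivate laccase that stays dissolved, even when the second bottle remains fully active. Mistaking this for uptake can make yield look twice as large and effectiveness half as large, although that scale is known from few systems.

Subtract the protein in the liquid and washings from the protein added, after ruling out precipitation. This difference, as a fraction of the protein added, is the yield. Multiply the difference by the original specific activity to obtain the expected activity. The solid's measured activity, as a fraction of that expectation, is the effectiveness.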